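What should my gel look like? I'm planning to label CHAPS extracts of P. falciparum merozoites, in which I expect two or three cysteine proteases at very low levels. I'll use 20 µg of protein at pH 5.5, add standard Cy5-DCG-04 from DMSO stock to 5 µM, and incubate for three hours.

It will probably be crowded. You're relying on a reagent that living cells normally process, in a tube where that processing may fail. Left in its entry form, such a reagent can label far more than its targets.

Your probe is an ethyl ester, and with so little protease most bands may be nonspecific, probably because the ester fits the active site less selectively than the acid does. The high dose and long incubation may add to the clutter, suggesting many enzymes while concealing your few.

Hydrolyse the probe first, for one hour in 10 mM NaOH and 10% DMSO, which can improve specificity. Then cut back to 1 µM for one hour, and accept only bands blocked by 10 µM E-64. If those are weak, try several labelling times with the acid and take the one with the best ratio of competed signal to background.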